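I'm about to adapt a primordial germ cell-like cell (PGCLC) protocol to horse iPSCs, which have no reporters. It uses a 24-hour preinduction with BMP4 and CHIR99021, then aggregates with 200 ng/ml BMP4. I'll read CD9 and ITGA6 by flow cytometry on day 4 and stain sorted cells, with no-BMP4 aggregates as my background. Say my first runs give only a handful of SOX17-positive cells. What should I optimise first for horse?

Start with the BMP4 in the aggregates, and include zero as a real contender. There are cells in which adding BMP4 after a BMP4 and CHIR99021 preinduction lowers the PGCLC percentage. Horse cells may or may not be among them, but that is reason enough never to call those wells background. You could be subtracting your best result.

For a starting medium, take Advanced RPMI 1640 and add 10% knockout serum replacement, 1× GlutaMAX and 1× nonessential amino acids. Give one batch of cells 24 hours on fibronectin in this medium with 6 µM CHIR99021, 10 ng/ml BMP4 and 10 µM Y-27632.

Next, transfer 6,000 cells per well to low-attachment U-bottom plates. Use the same medium, now supplemented with SCF at 100 ng/ml, EGF at 50 ng/ml, LIF at 10 ng/ml, endo-IWR1 at 2.5 µM, and Y-27632, forskolin and bpV(HOpic) at 10 µM each. A third of the wells get no BMP4, a third get an intermediate amount, and a third get 200 ng/ml. Change nothing else, and don't add a BMP inhibitor to the first group.

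On day 4, count live cells and sort those positive for both CD9 and ITGA6, using antibodies that recognise the horse proteins and fluorescence-minus-one controls for the gates. This sort can include many other cells, so stain each arm's sorted cells for SOX17, TFAP2C and OCT4. Multiply the sorted fraction by the fraction with all three markers to estimate the PGCLC fraction. Multiply that by live cells per aggregate to get yield.

Now compare both numbers across the arms. Poor results everywhere send you back to preinduction and WNT inhibition. A win for added BMP4 means keeping that concentration. A win for zero means repeating the experiment and then dropping aggregate BMP4 from your horse protocol.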